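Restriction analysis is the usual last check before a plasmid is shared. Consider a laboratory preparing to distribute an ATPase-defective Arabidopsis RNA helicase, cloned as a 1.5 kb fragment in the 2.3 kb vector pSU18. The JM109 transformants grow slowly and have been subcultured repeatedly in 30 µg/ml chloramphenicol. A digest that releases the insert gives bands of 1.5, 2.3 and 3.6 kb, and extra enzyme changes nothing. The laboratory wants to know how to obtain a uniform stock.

The two larger bands suggest two backbones, related by this rule:

Enlarged backbone = designed backbone + 1.3 kb.

When pSU8-family vectors carry burdensome inserts, ordinary chloramphenicol doses can select copies that have acquired host IS10 just upstream of cat, probably because the element boosts resistance. JM109 can harbour IS10 although its genotype does not list it. Sequencing the insert misses this change, and adding antibiotic is likely to enrich it.

Confirm the event by amplifying and sequencing across the cat promoter, looking for IS10 between 9 bp direct repeats. Then restart from an unaffected clone, using about 10 µg/ml in plates and broth from transformation onwards. Increase the dose only enough to suppress the untransformed host. Limit subculturing, and compare each batch with the starting DNA using enzymes that leave IS10 uncut.

This advice rests on few constructs, and mild selection does not guarantee stability. To test a particular plasmid, dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, and digest daily minipreps alongside a stable control.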